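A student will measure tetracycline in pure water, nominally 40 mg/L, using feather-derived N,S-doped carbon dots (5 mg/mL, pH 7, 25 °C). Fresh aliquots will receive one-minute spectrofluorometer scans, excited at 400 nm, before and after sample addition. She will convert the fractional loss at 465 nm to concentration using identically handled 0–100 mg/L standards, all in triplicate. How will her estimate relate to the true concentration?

I want to know whether anything besides tetracycline concentration differs between her unknown and her standards. Each aliquot is scanned twice, so I first wonder whether the lamp bleaches the dots and adds a loss that she would attribute to the drug. If 40 mg/L removes some tens of percent of the signal, bleaching would need to reach a few percent to matter even without calibration. Carbon dots are usually stable enough that a minute in a spectrofluorometer does less than that. More decisively, every standard, including the zero, uses a fresh aliquot and receives the same exposure. Bleaching and dilution on addition are therefore built into the curve. Even if tetracycline promoted bleaching, it would do so equally in a standard of the same concentration.

Next I consider absorption. Tetracycline at 40 mg/L is about 90 µM, and its absorption band tails into 400 nm, so some of the apparent quenching may be an inner-filter effect. The dots at 5 mg/mL may absorb appreciably too. That would complicate a claim about the quenching mechanism, but with the same dot stock, cuvette and volumes, equal tetracycline concentrations cause equal attenuation. The response may bend, so I would follow the measured curve instead of forcing a straight line across the whole range.

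Would the sample's matrix break this cancellation? Metal ions, coloured organic matter or a different pH could change the response, but her sample is in pure water and is measured at the same pH and temperature as the standards. I see no meaningful mismatch.

I expect her estimate to agree with the true concentration within ordinary pipetting and calibration error, roughly a few percent. It should come out near 40 mg/L if the nominal value is right, with no appreciable upward bias from bleaching.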